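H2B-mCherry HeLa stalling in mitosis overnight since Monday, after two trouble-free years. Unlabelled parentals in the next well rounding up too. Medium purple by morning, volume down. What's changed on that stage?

My bet is that the chamber has lost its CO2, probably through a leak that lets humidity out too. Purple medium is alkaline, evaporation makes it hypertonic, and both can stall mitosis. The affected parentals clear the reporter.

First look for a badly seated lid, displaced gasket, open port or loose gas line, especially if someone swapped inserts on Monday. Next check the cylinder, valve and mixer, confirming flow by dipping the chamber end of the tubing in water. Then refill the humidifier and reservoir, and tighten the bottle cap, since a loose one loses both gas and moisture. Finally, put a probe in a well of water, because overheating also causes drying and mitotic arrest. You want 37°C there, whatever the display says.

To test the repair, weigh a plate of medium and leave it on the stage overnight at 5% CO2. It should match an incubator control in colour and lose no more than a few percent of its liquid. Then restart with fresh cells, filling spare wells with sterile water. Most mitoses should finish in about an hour.

If you must image before the gas is fixed, use Leibovitz's L-15 with 10% serum and the CO2 off, and seal the plate or overlay with mineral oil. Exclude the runs since Monday from your analysis.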